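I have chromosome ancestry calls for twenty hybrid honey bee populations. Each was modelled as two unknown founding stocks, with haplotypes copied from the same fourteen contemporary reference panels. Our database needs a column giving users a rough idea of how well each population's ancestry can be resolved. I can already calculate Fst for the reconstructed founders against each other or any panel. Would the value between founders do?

That value can be almost uninformative, because the model separates founders only as well as your panels distinguish them. List Rst beside the model's expected accuracy instead. For each panel, take its Fst to each founder, square the difference, and divide by the mean of those two values. Average the fourteen results.

Low-ranking populations may have unsuitable references and overconfident calls, even with very distinct founders. Label Rst as a modest indicator with limited testing and no cutoff, and check it on simulated hybrids whose parent stocks you leave out of the panels.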